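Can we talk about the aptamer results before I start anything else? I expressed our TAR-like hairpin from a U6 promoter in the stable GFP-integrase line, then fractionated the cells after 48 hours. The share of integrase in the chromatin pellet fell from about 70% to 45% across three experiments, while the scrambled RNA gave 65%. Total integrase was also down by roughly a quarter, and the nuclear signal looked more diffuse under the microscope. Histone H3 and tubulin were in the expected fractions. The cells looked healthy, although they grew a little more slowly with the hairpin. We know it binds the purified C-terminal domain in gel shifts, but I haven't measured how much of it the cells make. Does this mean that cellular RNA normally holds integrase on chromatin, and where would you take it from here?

It's consistent with that, but doesn't establish it yet. The drop to 45%, against 65% with scrambled RNA, looks like real redistribution, and the imaging agrees. However, the C-terminal domain also binds DNA, nucleosomes and INI1/SMARCB1, a chromatin remodeller subunit that competes with TAR for the same residues. The hairpin could therefore compete integrase off chromatin even if cellular RNA normally plays no part.

Protein loss is unlikely to explain everything. Starting from 100 units, you had 70 in the pellet and 30 soluble. With 75 left, you have about 34 and 41, so the soluble pool has grown.

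I'd do an RNase release experiment next, because it tests endogenous RNA directly. Treat permeabilised nuclei from cells without the hairpin with 100 µg/ml RNase A, RNase-free DNase I or buffer for 20 minutes at 37°C, at about 150 mM salt. Blot equal cell equivalents of pellet and supernatant, using hnRNP C and H3 to follow RNA and chromatin release.

Release by RNase while H3 stays put supports an RNA tether. Release only by DNase favours DNA or a chromatin protein such as LEDGF or possibly INI1. If neither works, compare extraction at 150, 300 and 600 mM NaCl with and without RNase, bearing in mind that removing RNA can itself make proteins aggregate.

Then I'd follow up in this order:

- Fractionate R269A/K273A integrase, which binds RNA poorly. Your model predicts less in the pellet and little further response to the hairpin. That result alone wouldn't single out RNA, because the mutant also binds INI1 poorly and these residues may contact DNA.
- Measure hairpin and scrambled RNA by northern blot, since an unstable scramble would be a weak control. A folded variant that fails to bind in your gel shift would be better.
- Repeat at 24 hours to see whether redistribution precedes protein loss and slower growth.
- If those support the model, use UV crosslinking and GFP pulldown to test whether the hairpin replaces cellular RNA on integrase. Blot a parallel native pulldown for INI1 to see whether it is displaced too, though that wouldn't prove it is the tether.

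For now, you can say that hairpin expression reduces integrase's association with the chromatin fraction.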